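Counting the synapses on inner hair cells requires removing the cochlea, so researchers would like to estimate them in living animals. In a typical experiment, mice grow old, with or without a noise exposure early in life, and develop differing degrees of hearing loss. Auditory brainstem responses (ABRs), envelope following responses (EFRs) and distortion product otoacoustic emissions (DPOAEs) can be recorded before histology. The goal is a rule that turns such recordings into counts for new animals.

Begin with the source of the signal. Every surviving synapse drives a nerve fiber, and fibers firing together produce ABR wave 1. Under broad loss, amplitude should thus vary about linearly with count. Outer hair cells also affect the drive, which suggests:

synapses = b0 + b1 × amplitude + b2 × DPOAE.

One would naturally measure at 80 dB SPL, where cochlear amplification matters less. Yet an intense tone also excites places far from the counted region, and responses to softer tones may suffer more from missing fibers. Neither explanation is established, but 60 dB SPL trims prediction error by roughly half a synapse, to about two. That rivals the best EFR, which can look superior if only 80 is tested. Level is therefore the main decision.

1. Record wave 1 at 60 dB SPL. If the poorest ears are noisy, average more before going louder. When time permits, add 70 and 80 as separate candidates. Growth slopes do not help.
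2. Fit the equation to histology at matching frequencies. Use DPOAE threshold or level at L2 = 40 dB SPL. This term adds little for wave 1, but keep it for EFRs.
3. If you want an EFR, use 1000 Hz rectangular modulation at 70 dB SPL, full depth and a 25% duty cycle. Take 20 log10 of the summed amplitudes at the first five multiples of 1000 Hz, without noise-floor normalization. Expect little extra accuracy.
4. Estimate root-mean-square error by repeated ten-fold cross-validation grouped by animal, choosing levels within training folds. Demand improvement over intercept-only and DPOAE-only models, and plot residuals by threshold, frequency and exposure history.

The resulting calibration will overestimate counts inside a fresh focal noise lesion. Its support is limited to one strain at 16 and 32 kHz, leaving softer tones, matched sensation levels and humans untested. Because hair cell damage accompanies synapse loss, accuracy does not establish specificity.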